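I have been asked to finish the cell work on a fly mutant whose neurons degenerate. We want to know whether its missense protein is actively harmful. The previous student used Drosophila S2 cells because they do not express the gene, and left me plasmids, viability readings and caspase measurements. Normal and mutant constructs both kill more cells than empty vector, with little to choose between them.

Readings like these can arise when two proteins are equally harmful, but also when they kill for different reasons. S2 cells might make a paralog that already does this protein's job. Adding the normal protein could then supply too much activity, while the mutant kills through a property of its own. Repeating the same transfections would never separate those explanations.

Here is my plan.

1. I will identify fly paralogs that share the function or bind the protein, and measure them in S2 cells and, if possible, fly neurons. If none is appreciably expressed in S2 cells, I will skip knockdown.
2. For an abundant paralog, I will find an RNAi dose and duration that deplete it while leaving empty-vector cells healthy. In S2 cells I can use long double-stranded RNA, avoiding stretches shared with my constructs.
3. I will give control or paralog RNA first, then transfect each group with vector, wild type or mutant. These six conditions are the heart of the experiment.
4. I will measure viability and caspase activity, blotting parallel wells for depletion at harvest and equal construct expression.
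5. I will divide each reading by the vector reading for the same RNA. Across independent experiments, the construct-by-RNAi interaction will test whether depletion changes the gap between mutant and wild type.

I am looking for wild type to return to baseline while the mutant keeps killing. That would support a toxic gain of function, because a merely inactive protein should behave like vector. If both keep killing, I will check depletion and titrate expression before interpreting anything.

The evidence for masking is thin and its mechanism unproven, so I cannot assume it occurs in flies. I will check any separation with a second, nonoverlapping RNA, then compare mutant and corrected flies and ask whether lowering the mutant protein rescues their neurons.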